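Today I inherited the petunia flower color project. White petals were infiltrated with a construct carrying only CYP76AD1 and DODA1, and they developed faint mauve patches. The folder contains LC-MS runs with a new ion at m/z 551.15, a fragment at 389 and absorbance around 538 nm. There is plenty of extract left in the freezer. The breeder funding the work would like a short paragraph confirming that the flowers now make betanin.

The mass suggests a betanidin glucoside, yet the construct encodes nothing that transfers sugar. Petunia must have finished the pathway according to its own enzymes' preferences. That reminds me of Nicotiana benthamiana, where these two genes are expected to give chiefly gomphrenin I, probably through glucosylation at position 6 rather than betanin's position 5. The evidence there is slim, and I cannot assume petunia behaves alike. I have to keep both candidates open.

Nothing in this folder distinguishes them, since the parent ion, glucose loss and color are common to both. My first task is to obtain a standard of each. I will adjust a C18 gradient until they elute apart, locate isobetanin with beetroot extract, and compare the petal peak's retention time. Next come two separate spikes, one per standard. A true match should raise the existing peak without producing a shoulder or doublet. Untreated petals will provide the background.

For now, I can tell the breeder that we have a betacyanin and are determining which one.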